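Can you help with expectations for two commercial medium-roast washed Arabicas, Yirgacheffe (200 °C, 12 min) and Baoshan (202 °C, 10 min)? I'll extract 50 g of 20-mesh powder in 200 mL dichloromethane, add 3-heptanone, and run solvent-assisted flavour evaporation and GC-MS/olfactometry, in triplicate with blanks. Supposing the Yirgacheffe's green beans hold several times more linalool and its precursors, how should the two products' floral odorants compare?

I'm starting from how linalool reaches the roasted bean. Some is already free, some is released from precursors on heating, and some evaporates or degrades. The final level depends on both the starting pool and the roast.

Could the different roasts overwhelm the difference between the beans? The Yirgacheffe gets two minutes longer at a temperature two degrees lower, and nominal settings don't transfer exactly between roasters. Still, to cancel a severalfold advantage, it would have to retain a severalfold smaller share of its linalool. That might happen between a light and a very dark roast, but I wouldn't expect it between two medium roasts this similar. I'd anticipate a shift of roughly tens of per cent, and a ground-colour reading would flag any gross mismatch.

I also wonder about recovery, since 3-heptanone is added after extraction and is more volatile than linalool. It won't correct for incomplete extraction or mirror losses into coffee oil during distillation. However, dichloromethane extracts linalool well, the distillation is gentle, and both coffees have similar matrices and the same grind. That limits absolute concentrations much more than the ratio between them.

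I expect the Yirgacheffe to contain clearly more linalool, probably still by a factor of a few, with a stronger floral, citrus-like note at the sniffing port. Linalool oxides may also be higher, while unrelated floral compounds such as 2-phenylethanol needn't follow. I'd attribute the linalool gap mainly to the green beans, while treating it as a comparison of these two products and not of their whole regions.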